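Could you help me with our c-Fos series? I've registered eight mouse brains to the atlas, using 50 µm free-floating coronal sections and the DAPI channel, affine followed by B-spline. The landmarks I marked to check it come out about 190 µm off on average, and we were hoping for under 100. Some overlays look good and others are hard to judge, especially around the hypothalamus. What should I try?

My first bet is a mismatch between your cutting plane and the atlas, which neither a 2D affine nor a B-spline can correct. Plot the landmark errors as vectors, after affine alone and after B-spline, and work through these in order:

- If dorsal and ventral structures, or left and right, match different AP levels, correct the atlas tilt in QuickNII or ABBA. DeepSlice gives a useful starting estimate. Use one angle per brain, and check section order and flips, since floating sections are easily mixed up.
- If B-spline leaves the error unchanged or worse, it may be chasing DAPI texture. Downsample to about 20 to 25 µm per pixel, use mutual information against the Nissl template, and try a coarser grid of 0.5 to 1 mm.
- If errors cluster ventrally, suspect mounting distortion around the third ventricle. Mask tears and add a few manual correspondences in BigWarp.
- If errors look random or persist despite good overlays, your own marking may dominate. Marking again misses consistent mistakes, so reslice the atlas with a known tilt and warps, register that stack with unchanged settings, and mark 20 landmarks on it blind, choosing sections yourself. Calculate your error, the algorithm's (a best case) and the combined error separately. If yours approaches 100 µm, you need sharper landmarks to verify your target.

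Judge the hypothalamus by the fornix, mammillothalamic tract and optic tract, because many nuclear borders are indistinct in DAPI. Tune on two brains and test on the other six, keeping check landmarks out of the fitting. If the hypothalamus stays above 100 µm, report error by region, labelled as combined marking and registration error, and pool c-Fos counts from small nuclei into larger zones.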